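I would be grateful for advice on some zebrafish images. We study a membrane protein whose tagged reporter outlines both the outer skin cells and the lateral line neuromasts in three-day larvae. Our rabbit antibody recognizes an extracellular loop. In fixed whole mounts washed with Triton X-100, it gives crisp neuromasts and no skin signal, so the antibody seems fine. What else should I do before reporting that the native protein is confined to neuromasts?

First try applying the antibody before fixation. Your neuromasts cannot vouch for the skin, because fixing first can cause a false negative in just one tissue. Fly Basigin behaves this way, staining in fixed neurons and neuromuscular junctions while needing live labeling in the epidermis.

Incubate anesthetized, unfixed larvae for 15 minutes at room temperature with primary in detergent-free medium, starting at 1:100. After three PBS rinses of 3 minutes each, euthanize and fix immediately. The fly condition is 18 minutes in 4% paraformaldehyde, though whole fish may need longer. Wash, permeabilize and block with about 0.3% Tween-20, then apply secondary.

Support for this is qualitative and limited to one antibody, so cross both staining orders with both detergents. The rat Basigin antibody reportedly requires Tween-20 in place of Triton, yet it is the order that recovers the epidermis. Include no-primary larvae, match imaging settings, and optimize dilution on skin.

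Live staining detects only exposed protein and may cluster it, so verify any skin pattern against your reporter and a knockdown.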